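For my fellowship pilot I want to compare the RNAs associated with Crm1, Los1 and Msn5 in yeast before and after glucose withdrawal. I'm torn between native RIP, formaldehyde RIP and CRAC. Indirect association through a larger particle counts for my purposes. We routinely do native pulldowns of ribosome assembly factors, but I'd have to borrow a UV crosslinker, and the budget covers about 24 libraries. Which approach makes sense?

Formaldehyde RIP fits best. It captures indirect association and fixes complexes before harvesting, which matters because exportin complexes fall apart as RanGTP is hydrolysed, and yeast respond to glucose loss within minutes, including during a spin and wash. CRAC reports direct contacts, so it could miss much of Crm1's adaptor-bound cargo.

Filter cells into warm medium with or without glucose, wait a fixed time such as 10 minutes, then fix for 10 minutes and quench with glycine. Try 0.1, 0.3 and 1% formaldehyde beside a native sample. Reverse with proteinase K and about an hour at 65°C before extracting RNA.

Native Crm1 pulldowns can lose pre-ribosomes in the Tris/acetate/magnesium/Triton buffers used for assembly factors. Split that extract and compare your usual buffer with 25 mM sodium phosphate pH 7.2, 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM vanadate and 0.2% NP-40, which can retain them without added Ran. Los1 and Msn5 need their own comparison.

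Choose the mildest condition giving good qPCR enrichment over untagged, using pre-rRNA for Crm1 and tRNAs for Los1 and Msn5. If fixation ruins recovery, native RIP from filtered, flash-frozen cells is the fallback, though it allows exchange after lysis.

Three receptors in two conditions in triplicate take 18 libraries. I'd spend the other six on two inputs and one pooled untagged IP per condition, since starvation changes RNA abundance, and check hits against individual controls by qPCR.

Settle the library method early. Avoid poly(A) selection and rRNA depletion, retain short RNAs, deacylate before adapter ligation, and use a reverse transcriptase that reads through tRNA modifications, or you will lose the cargoes you most expect.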